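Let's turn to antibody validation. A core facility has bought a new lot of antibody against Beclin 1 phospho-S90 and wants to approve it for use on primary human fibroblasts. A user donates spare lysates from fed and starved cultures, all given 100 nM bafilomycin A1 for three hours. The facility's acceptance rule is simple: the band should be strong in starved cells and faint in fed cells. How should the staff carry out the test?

Get fed and starved lysates made without bafilomycin, and judge the antibody on those. The donated fed sample is not a negative control. Besides blocking lysosomal degradation, the drug can trigger S90 phosphorylation at exactly this exposure, so a good antibody could fail the test by detecting something real.

Prepare both media with and without the drug, and normalize each phospho-S90 band to total Beclin 1. Divide the drug-free starved value by the drug-free fed value, and apply your acceptance rule to that comparison. Then divide the treated fed value by the untreated fed value to see what bafilomycin contributes. You need to measure this, because the evidence comes from a few cancer lines and fibroblasts may differ.

If the drug raises the band, pretreat separate fed cultures for one hour with 5 mM N-acetylcysteine, with and without subsequent bafilomycin. Preventing the rise implicates reactive oxygen species. And if specificity is still in doubt, compare tagged wild-type Beclin 1 with the S90A mutant in starved cells. A specific antibody should recognize only the wild-type version.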